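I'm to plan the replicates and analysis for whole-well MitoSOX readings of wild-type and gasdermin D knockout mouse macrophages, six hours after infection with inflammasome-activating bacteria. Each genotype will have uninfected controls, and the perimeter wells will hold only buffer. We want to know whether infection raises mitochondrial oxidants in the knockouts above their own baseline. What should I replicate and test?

Edge evaporation is the usual worry, but we have no cells on the perimeter.

More interesting is that one group will be much more badly injured, and damaged cells can slip out of a measurement. High doses of the inhibitor FDI-6, for instance, somehow abolish nuclear staining in many cells, so nuclear counts miss them. Our wild types will rupture and read too low, which could conceal a genotype difference. To measure that difference, I'd run with and without 5 mM glycine, which stops rupture while leaving gasdermin pores active, and confirm matched lactate dehydrogenase release.

But that loss can mislead me only if wild-type readings enter the calculation. Our question compares knockouts with knockouts. Every wild-type cell could burst without changing the answer.

I'll use ordinary medium, replicate across preparations from separate mice, and average technical wells. After subtracting blanks, I'll compare infected and uninfected knockouts, paired by preparation.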